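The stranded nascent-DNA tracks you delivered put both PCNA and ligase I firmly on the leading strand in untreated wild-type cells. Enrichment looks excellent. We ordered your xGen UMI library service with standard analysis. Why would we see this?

The likeliest explanation is that the strand labels are reversed in our analysis, because xGen UDI-UMI adapters can read out the complement of the nascent strand. PCNA and ligase I should both favour the lagging strand in untreated cells, and a reversal would leave enrichment looking excellent. Please hold off interpreting the direction until we have checked these possibilities:

- Our standard analysis may assume the wrong read orientation for your libraries. The reversal isn't established for all UMI adapters, so we need to check the exact xGen kit and whether UMI processing preserved the read order. If it is confirmed and not already corrected, we should swap the tracks and use (R − F)/(R + F) instead of (F − R)/(F + R), where F and R are forward and reverse read 1 counts.
- The bias calculation may be inverted. At a rightward fork, the nascent leading strand is the plus strand, so correctly oriented lagging signal should be minus to the right of an origin and plus to the left.
- Your preparation may have recovered the parental template, for example by keeping the alkaline eluate from streptavidin beads. That also reverses the assignment.

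The quickest test is to trace raw read pairs around a few efficient origins through to the tracks, alongside a control of known polarity prepared identically. If that is also reversed, the cause is technical, and regenerating the tracks should fix it without resequencing.

Please send us your order number, strand isolation protocol and origin list. If the orientation proves correct, the next step is to check and normalise for bias in your total nascent DNA input.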